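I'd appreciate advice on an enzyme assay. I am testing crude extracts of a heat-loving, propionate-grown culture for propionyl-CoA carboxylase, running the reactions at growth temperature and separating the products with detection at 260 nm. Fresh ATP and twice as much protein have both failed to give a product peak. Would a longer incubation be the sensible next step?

Change what you measure first. Methylmalonyl-CoA may be losing its CoA by hydrolysis almost immediately, in which case waiting longer only makes more methylmalonate, which your detector misses. The carbon need never reach succinate.

Give the extract 40 mM ¹³C-bicarbonate and 1 mM propionyl-CoA in 100 mM Tris, pH 7.8, plus ATP, MgCl₂ and dithioerythritol, each at 5 mM. Stop portions after 0, 5 and 10 minutes at your usual temperature. Keep them away from hot acid to prevent decarboxylation, and dry them under nitrogen. Treat with a 1:1 mixture of MTBSTFA and anhydrous acetonitrile for half an hour at 70°C.

On GC-MS, use standards to separate methylmalonate from succinate. Correct its m/z 290 signal for natural isotopes, roughly 0.24 times m/z 289. Accumulating label that disappears when you omit ATP or propionyl-CoA is qualitative evidence of your enzyme.

How often this explains a blank assay is uncertain, so incubate purchased methylmalonyl-CoA in your hot extract too. Conversion to methylmalonate supports it, stability points to another fault, and loss without that acid sends you downstream.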